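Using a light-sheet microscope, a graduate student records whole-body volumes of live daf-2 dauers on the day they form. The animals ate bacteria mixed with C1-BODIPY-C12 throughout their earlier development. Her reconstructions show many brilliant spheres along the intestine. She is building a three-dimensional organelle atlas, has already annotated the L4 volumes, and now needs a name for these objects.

Question 1. Can she reuse her L4 annotation for bright spheres?

Answer. No. Gut granules are brightest in L4 larvae, but in newly formed daf-2 dauers the bright structures are mostly lipid droplets.

Question 2. How should she test their identity?

Answer. She should image daf-2; glo-4 dauers, which lack gut granules, matching age, dye and settings.

Question 3. What would each outcome mean?

Answer. Persistence means gut granules contribute little, supporting the droplet label. Disappearance means the spheres were probably gut granules, so she should map droplets by fixed staining.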